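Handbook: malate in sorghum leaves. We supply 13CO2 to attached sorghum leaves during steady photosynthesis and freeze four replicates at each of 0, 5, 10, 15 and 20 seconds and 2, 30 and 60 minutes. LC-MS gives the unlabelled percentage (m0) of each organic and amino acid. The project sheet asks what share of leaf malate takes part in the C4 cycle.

The usual estimate, 100 minus plateau m0, is only an upper bound, because it can include slowly labelled, non-photosynthetic malate.

1. Plot malate m0 against aspartate m0, one point per sample. Nearly all aspartate is photosynthetic, so it serves as a clock.
2. Fit y = a + bx to 0–20 seconds only, before slower pools label appreciably.
3. Report 100 − a as the active percentage, since a is the malate left unlabelled at complete aspartate labelling.
4. Compare this with your plateau estimate, because results between labs are mixed and the gap may be small.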